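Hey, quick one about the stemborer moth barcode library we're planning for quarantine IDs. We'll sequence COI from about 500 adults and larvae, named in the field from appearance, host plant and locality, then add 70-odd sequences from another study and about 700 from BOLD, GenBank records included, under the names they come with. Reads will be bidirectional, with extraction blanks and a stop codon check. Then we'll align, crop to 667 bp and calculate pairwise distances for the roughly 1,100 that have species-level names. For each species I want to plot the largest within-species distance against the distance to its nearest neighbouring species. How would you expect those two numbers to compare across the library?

With correct names, most moth species vary by less than roughly 2% in COI and sit several percent from their nearest neighbour. My concern is whether your names are good enough to show that. Stemborer larvae look alike and share hosts, many adults need genital dissection, and database names often go unverified. Blanks, bidirectional reads and stop codon checks will all pass a good sequence with the wrong name.

A few errors would barely move a median, but you're plotting a maximum against a minimum, so one record can set both. If a specimen of species A is labelled B, and the two differ by 7%, B's largest internal distance jumps to about 7%, while the nearest-neighbour distance for both drops to about zero. Among 1,100 records, even a 1% error rate gives eleven such opportunities, probably concentrated in the heavily sampled pests you most need to identify.

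I'd build a tree first, flag names that conflict with their clusters, and check those vouchers, anchoring each species on dissected adults. Plot the data before and after curation, and keep unresolved conflicts flagged, since some may reflect cryptic species or introgression.

So I'd expect most species to show a gap, but a noticeable minority to have within-species distances exceeding their nearest-neighbour distance, some with neighbours at zero. Many of those apparent barcode failures will be naming errors, so the raw plot will understate how well COI works.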